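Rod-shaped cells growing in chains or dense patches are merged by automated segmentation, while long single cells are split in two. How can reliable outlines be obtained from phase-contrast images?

Use Omnipose with its pretrained bacterial phase-contrast model, bact_phase_omni. It handles dense and elongated cells well, whereas thresholding merges neighbours and watershed methods cut long cells at small intensity dips.

If errors persist, correct a few hundred cells by hand, including chains and filaments, then fine-tune the model and test it on separate images. Avoid maximum length filters, which discard real long cells. For time-lapse data, flag cells that split and then rejoin.

Chained cells often have septa that phase contrast cannot show, especially in Bacillus. In that case, add a membrane dye such as FM 4-64 at about 1 µg/mL and split only at complete septa.

Good images help most: use a 100× objective, consistent focus and cultures dilute enough to form a single layer on the agarose pad.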